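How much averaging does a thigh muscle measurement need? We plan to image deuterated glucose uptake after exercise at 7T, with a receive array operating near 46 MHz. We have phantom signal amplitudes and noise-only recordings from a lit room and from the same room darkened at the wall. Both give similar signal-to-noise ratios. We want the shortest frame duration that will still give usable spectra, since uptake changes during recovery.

Independent noise sources add in variance. For one channel, let B be the variance with the lighting circuit dead, D the addition from energised lighting electronics with the lamps dark, and L the further change when they shine. Then:

- With lights on, the variance is B + D + L.
- With the wall switch off, it is B + D.
- With the breaker off, it is B.

Subtracting the existing recordings gives only L. **D cancels, however large it is.** Finding it requires the breaker-off measurement.

Define R as a state's noise standard deviation divided by the breaker-off value. For the darkened room, R = √(1 + D/B). Signal is unchanged, so the signal-to-noise ratio scales as 1/R. Averaging N times improves it by √N, so compensation takes R² times as long. If D were half of B, frames would need to be 50% longer.

To measure these terms, have facilities label the lighting breaker, which may sit in the technical room. Establish that operators may switch it without losing ventilation, oxygen monitoring, emergency lighting or the intercom. Load a phantom, close the RF door and acquire all three states without transmission, at constant gain and bandwidth. Repeat them, because B may drift. Inspect channel spectra and interchannel covariance alongside standard deviations, because one number can hide narrow or shared interference.

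Unless wall-off matches breaker-off, remove D at each session. Position the participant, warn of darkness, close the door and cut the circuit, even if the room is already dark. Verify that monitoring remains possible, then compare brief noise data with a similarly loaded breaker-off reference. Any excess calls for checking other equipment and the door seal. Maintain isolation until acquisition ends, restoring power before the participant comes out.

Coil weights depend on noise covariance, so prescans and calibration phantoms need that same state.

Evidence is too sparse to predict D. If it is repeatably negligible, the wall switch suffices, but remeasure after lighting work.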